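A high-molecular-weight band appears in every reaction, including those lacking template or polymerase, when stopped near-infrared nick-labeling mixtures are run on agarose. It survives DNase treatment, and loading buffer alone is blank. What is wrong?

The band is most likely a fluorescent impurity in the nucleotide stock, or possibly a dye aggregate or complex. CF680R-dUTP and some batches of Atto680-dUTP carry impurities that migrate with genomic DNA, so the material need not be large. It needs neither template nor polymerase and resists DNase, so it is very unlikely to be labeled DNA.

On one gel, run the nucleotide in water, in reaction buffer, and in reaction buffer plus stop solution, alongside a mixture lacking only the labeled nucleotide. Add loading buffer to each.

- If nucleotide in water gives the band, suspect the stock. Spinning it at top speed for ten minutes removes only aggregates, and a fresh lot needs the same test.
- If it needs reaction buffer, suspect dye binding to BSA or aggregating with magnesium. Omit components individually, starting with any carrier protein. Loss after proteinase K supports a protein complex.
- If it appears only after stopping, try fresh EDTA alone and skip any heating.
- If it persists without labeled nucleotide, another reagent is fluorescent and needs replacing.

The quickest remedy is to pass stopped reactions through a P30 gel-filtration spin column, which retains small molecules while DNA flows through. Carry no-template and no-polymerase reactions through it to confirm removal, and normalize to a DNA post-stain for recovery. Failing that, repeat the column, try a bead or genomic DNA column cleanup, use less labeled nucleotide or switch dyes. Where this band overlapped your DNA, earlier incorporation was overestimated and fold changes were probably underestimated.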